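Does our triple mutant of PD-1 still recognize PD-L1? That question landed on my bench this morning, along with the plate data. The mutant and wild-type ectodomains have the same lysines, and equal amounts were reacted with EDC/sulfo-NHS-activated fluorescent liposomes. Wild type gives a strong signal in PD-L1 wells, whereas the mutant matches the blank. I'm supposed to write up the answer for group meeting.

All I know so far is that this conjugate shows no detectable binding. Three substitutions might leave recognition intact while changing how much protein couples or how it sits, even with every lysine preserved. I need both proteins tethered identically. I'll add the same terminal Avi-tag away from the binding face, label with BirA, remove spare biotin and confirm the labeling. After titrating onto shared streptavidin liposomes, I'll compare matched loadings at or below the maximum signal, including blocker-only controls. If binding returns, the original attachment was the likely culprit.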